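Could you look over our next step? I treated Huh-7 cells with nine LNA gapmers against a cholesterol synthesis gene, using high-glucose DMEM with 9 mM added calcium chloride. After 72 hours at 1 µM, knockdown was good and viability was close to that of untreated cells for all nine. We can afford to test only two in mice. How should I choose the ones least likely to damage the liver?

Most people would pick the two most potent and take the viability data as reassurance. However, knockdown only proves delivery. Huh-7 cells living on glucose can ride out mitochondrial damage through glycolysis, so even a gapmer that injures mouse liver may barely affect them.

Rescreen with galactose, which forces them to respire and makes death and caspase activation much easier to see. Supplement glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, and run matched glucose plates alongside. Titrate all nine to 2–3 µM, together with known hepatotoxic and tolerated oligos. Read viability and caspase 3/7 between days two and five, choosing the day that best distinguishes those controls.

Subtract background, then divide by oligo-free wells in the corresponding medium. Provided untreated galactose cells are healthy and the controls separate, set aside candidates with dose-dependent toxicity in galactose, even if they look fine in glucose.

This approach has little validation across sequences, so include any of your older compounds that have mouse data.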